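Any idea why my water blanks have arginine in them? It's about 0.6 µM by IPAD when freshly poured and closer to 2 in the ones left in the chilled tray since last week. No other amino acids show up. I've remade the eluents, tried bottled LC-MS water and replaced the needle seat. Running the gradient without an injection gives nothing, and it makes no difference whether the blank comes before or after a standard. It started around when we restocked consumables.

It's most likely the new vials, if they're glass. Unwashed glass can give a peak that grows even in chilled water, probably from material released by the surface. Arginine is barely retained on anion exchange, so other poorly retained, electroactive compounds can pass for it. Growth during storage points to the container, and your checks largely clear the water, eluents and carryover.

I'd test these in order:

1. Vials and inserts vary, so compare the new lot with old stock and with polypropylene vials rinsed three times, injecting water immediately and after a week. Polypropylene should stay clean, though it may give a slight, stable dip.
2. The septa could be responsible instead. Store capped vials upright and inverted, alongside one covered with foil. A bigger peak in the inverted vial implicates the cap, so try another lot or PTFE-faced septa.
3. Tips, filters or transfer tubes could contribute to the initial 0.6 µM, though they wouldn't explain the growth. If you use any, compare directly poured water with water passed through each, and rinse or replace the culprit.

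For a same-day clue, warm a filled, capped vial at 40 to 50 °C for a couple of hours beside an unheated one.

Meanwhile, use polypropylene for samples, standards and blanks. If you need glass, soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. The peak may return on storage, so fill just before injection and use blanks of matching age. Recheck arginine results since the restock that were below 20 times the matching blank in the vial, where the bias exceeds 5%. Use a derivatization method or LC-MS if the background persists.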